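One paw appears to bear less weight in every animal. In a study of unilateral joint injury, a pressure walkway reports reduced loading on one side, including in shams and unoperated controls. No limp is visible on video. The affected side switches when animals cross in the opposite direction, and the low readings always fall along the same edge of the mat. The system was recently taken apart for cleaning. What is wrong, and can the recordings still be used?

The fault is in the walkway, because the low readings follow one edge of the mat rather than one limb. Check these causes in order:

1. The mat or cover was probably reseated unevenly, or a side wall is pressing on it or overlapping the sensors. Reassemble it flat and free of debris.
2. The calibration may be wrong or no longer valid. Load the correct file, then repeat equilibration and calibration.
3. A connector may be loose or damp, or sensors damaged. Dry and reseat the connections, and contact the manufacturer if a weak strip remains.

Before touching anything, save the current calibration and map the error by placing known weights, with a paw sized contact area, along both edges and the centre. Repeat after each fix, then confirm that controls read symmetrically in both directions.

Recordings from before cleaning should be fine if their controls are symmetrical. In later ones, speed and stride length are probably usable, but weak signals can shorten apparent stance time. For loading, keep passes that avoid the faulty strip, or apply a correction if your map shows a stable, proportional error. Averaging both directions is only approximate. Repeat the recordings where the time point allows, especially if loading is your primary outcome.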